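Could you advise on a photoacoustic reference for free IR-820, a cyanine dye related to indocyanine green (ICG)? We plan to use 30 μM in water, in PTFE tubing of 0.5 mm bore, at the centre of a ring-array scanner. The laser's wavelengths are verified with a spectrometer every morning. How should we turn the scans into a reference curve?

People generally ask first about laser tuning, but your daily check takes care of it.

I would think about how little dye you have for so much plastic. A chemically unreactive solid can still bind a dilute compound, which then gets measured as though it were somewhere else. In receptor assays, the growth factor FGF1 can attach to the supporting agarose beads, for reasons unknown, and masquerade as receptor-bound ligand.

Likewise, dye on your tube wall would be recorded as free dye. Aqueous ICG adsorbs to PTFE and probably aggregates, so it images as a ring, its bands even out, and its peak moves roughly 20 nm redward. I can only suspect this for IR-820, so don't borrow that figure as a correction.

Match copper and nickel sulfate to your dye's peak absorbance and take cuvette spectra of all three. Scan them together with water in identical tubes, looking for a dye ring beside solid sulfate discs. Segment each tube with its wall, subtract background and calibrate against copper. Accept the reference only if the dye fills the bore and both it and nickel match their cuvette spectra.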